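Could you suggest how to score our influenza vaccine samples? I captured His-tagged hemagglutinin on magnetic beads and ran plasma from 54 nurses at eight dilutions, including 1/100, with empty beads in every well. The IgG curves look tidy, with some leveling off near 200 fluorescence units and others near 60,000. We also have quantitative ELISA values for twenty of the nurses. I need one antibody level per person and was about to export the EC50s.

Score the nurses with a readout that keeps curve height. Your plateaus differ about 300-fold, and EC50 discards this by locating each curve's own midpoint, which overrates low curves. A signal near its own plateau can still reflect antibody level.

Subtract the empty-bead signal and calculate the area under each unscaled curve over one shared log-dilution range. Also calculate log(antigen-bead signal / empty-bead signal) at 1/100. Evidence across platforms is thin, so compare both scores and EC50 with your ELISA by Spearman correlation. Report the best performer as a semiquantitative ranking.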